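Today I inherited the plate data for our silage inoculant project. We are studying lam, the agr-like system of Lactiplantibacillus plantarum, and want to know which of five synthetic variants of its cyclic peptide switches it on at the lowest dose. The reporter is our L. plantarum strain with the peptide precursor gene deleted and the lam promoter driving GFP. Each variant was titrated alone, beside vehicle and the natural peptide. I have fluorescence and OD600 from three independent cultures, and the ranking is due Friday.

I should fit the curves and rank the variants as they stand. The thing that would make me hesitate is a receptor transplanted into another species. In Bacillus subtilis carrying staphylococcal AgrC and AgrA, a rise in GFP can come from a peptide that inhibits natively, with AIP-III driving S. aureus AgrC-I to around seven-tenths of the cognate response. AgrA background can leave only about a doubling to measure, too. Neither sign nor magnitude is safe to carry home from that host.

But these are L. plantarum cells using their own sensor in their own membrane. The native reporter I would turn to for confirmation is the one that produced my data.

So I will subtract blanks, divide fluorescence by OD600, and scale each culture so that vehicle is zero and saturating natural peptide is one. After checking that growth is comparable, I will order the active variants by EC50 and list each maximum alongside. Any whose potencies I cannot distinguish will share a rank. Friday's report needs no further experiment.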